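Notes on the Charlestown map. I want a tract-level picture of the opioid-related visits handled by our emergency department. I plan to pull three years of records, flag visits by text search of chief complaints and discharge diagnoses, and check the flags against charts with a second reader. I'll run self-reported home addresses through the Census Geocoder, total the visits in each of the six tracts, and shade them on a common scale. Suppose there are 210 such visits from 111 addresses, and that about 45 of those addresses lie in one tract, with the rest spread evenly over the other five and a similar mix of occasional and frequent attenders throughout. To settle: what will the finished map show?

Let's follow a visit from the door to the map. Someone who goes to another hospital never enters our records, but we are mapping our own department's visits, so that loses nothing we want. Next, the text search has to flag the visit. Chart review removes false hits, while an opioid problem recorded only as an abscess may be left behind. We have no reason to expect that wording to differ greatly by tract.

Then the visit becomes an address, and the address becomes a tract. People without housing may give a shelter or nothing usable, and the geocoder may reject misspellings, so we should report the unmatched count. To erase the contrast here, though, we would have to lose about 70% of the leading tract's addresses and almost none elsewhere. That is implausible for ordinary street addresses.

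Finally we add up visits, and here one address can count many times. Could a few households make a hot spot? We have 210 visits from 111 addresses, or about 1.9 each. The leading tract has 45 addresses, and the other five share 66, or about 13 each. Because the mix of occasional and frequent attenders is similar throughout, we multiply both by 1.9 and get roughly 85 visits against 25. A few households would need to supply some 60 extra visits to explain that gap, which contradicts the similar mix. Even counting every address once leaves the same 3.4-fold contrast.

So our finished map will show one clearly darker tract with about 85 visits, roughly 40% of the total, and five paler, similar tracts with about 25 each. That concentration is spread across many addresses. We should label it as our department's opioid-related visits by reported home tract, since it does not measure per-resident risk or where overdoses happened.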